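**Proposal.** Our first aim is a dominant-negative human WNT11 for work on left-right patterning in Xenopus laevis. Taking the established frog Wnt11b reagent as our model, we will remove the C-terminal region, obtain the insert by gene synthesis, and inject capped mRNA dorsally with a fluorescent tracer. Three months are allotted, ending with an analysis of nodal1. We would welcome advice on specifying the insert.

**Review.** Much hangs on the words "as our model". A successful deletion in one family member suggests roughly what to remove from another, but is a less dependable guide to the final residue. Shifting an artificial terminus slightly can greatly alter how much protein accumulates, and relatives need not favour the same position.

Followed literally, your model puts the stop after human residue 283. That protein is sparse in embryos and only weakly inhibitory. Instability is the probable explanation, though low abundance doesn't prove it. You could reach month three with little change in nodal1 and no way to interpret it.

The proposal should state that the best truncation may differ between orthologs, even when it retains the conserved cysteine and ends in native sequence. Human WNT11 works better 12 residues shorter, at 271, whereas frog Wnt11b works worse for reasons that are unknown. The evidence covers few endpoints, so 271 may not be the best available.

Please budget for 271, 283 and several flanking stops in one synthesis order. Compare equal mRNA doses in siblings, with the full-length ligand and frog inhibitor as benchmarks. Quantify the human proteins against a loading control through an epitope that all retain. Score pitx2c by pattern, since inhibition increases absence while surplus activity mainly produces bilateral staining. Advance to nodal1 with the candidate that combines good abundance with frequent absence.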